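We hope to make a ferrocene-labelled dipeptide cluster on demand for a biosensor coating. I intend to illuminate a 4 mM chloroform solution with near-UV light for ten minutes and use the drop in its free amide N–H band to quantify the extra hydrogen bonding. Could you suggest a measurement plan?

Free N–H absorbance can disappear through photo-oxidation as well as bonding. Triarylamine trisamides show this, and your readily oxidised peptide might too. If each oxidised molecule disturbs several neighbours, even slight oxidation would matter.

Promptly compare illuminated and dark halves by FTIR and UV-Vis-NIR, matching age and temperature. Calculate 1 − A/A₀, with A the free N–H area and A₀ that of fully dissociated neutral peptide at equal concentration and path length. If oxidation bands accompany the drop, quote the result as a maximum and obtain structural evidence before claiming clusters.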